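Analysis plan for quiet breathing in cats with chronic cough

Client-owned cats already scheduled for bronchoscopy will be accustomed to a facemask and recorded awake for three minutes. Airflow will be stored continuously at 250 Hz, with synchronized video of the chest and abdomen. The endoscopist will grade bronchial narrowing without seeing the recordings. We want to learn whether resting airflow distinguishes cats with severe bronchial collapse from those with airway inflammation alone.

The primary analysis will use time as the horizontal axis. In dogs, severe collapse can cause rapid initial emptying followed by prolonged weak flow. A flow-volume loop compresses this phase into its tip and may show no concavity. Whether cats behave similarly is uncertain, but loop scoring alone could overlook it if they do.

1. An analyst blinded to diagnosis will select five to ten stable breaths per cat, free of purring, sniffing and movement. The zero-flow baseline will be verified before integration, because drift distorts volume over slow exhalations.
2. Expiratory time, Te, will extend to the onset of the next sustained inspiration. Brief flickers across zero will not end a breath.
3. Flow will be plotted against time. The primary outcome will be (Te − t25) / Te, where t25 is the time from expiratory onset until flow, having peaked, drops below 25% of that peak.
4. The volume yet to leave, V(t), will be plotted against time and summarized as 100 × ∫V(t)dt / (tidal volume × Te). Values well under the constant-flow value of 50% indicate early emptying.
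5. Peak expiratory flow divided by peak inspiratory flow will serve as supporting evidence, with an increase predicted. Loops will remain secondary displays of any scooping from bronchitis. The expiratory-to-inspiratory time ratio will not be used to classify cats.
6. Each apparent tail must recur across breaths and will be checked against the video and inspired and expired volumes for pauses or leaks. Ambiguous or conflicting indices will prompt inspection of the traces.
7. Per-cat medians will be compared between bronchoscopic groups, with confidence intervals.

The canine flags, a time fraction above 0.14 or an area no greater than 31%, are tentative even in dogs and will be reported only as exploratory. Any feline threshold will require testing in a separate set of cats. Normal airflow will not be taken to exclude collapse.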